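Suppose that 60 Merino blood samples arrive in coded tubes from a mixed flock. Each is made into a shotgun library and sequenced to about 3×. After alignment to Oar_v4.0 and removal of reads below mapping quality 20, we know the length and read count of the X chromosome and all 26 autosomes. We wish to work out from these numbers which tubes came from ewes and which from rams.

A chromosome's expected read count N is proportional to its length L, its copy number c and the efficiency m with which its reads are mapped and retained. Thus density d = N/L is proportional to c × m.

Dividing X density by each autosomal density cancels sequencing effort. The mean of these ratios, Rx, is therefore approximately b for XX and b/2 for XY, where b is the relative mapping efficiency of X. Their standard deviation divided by √26 gives SE.

Human cutoffs assume b is near one. For Oar_v4.0 it is nearer three quarters, possibly through incomplete assembly, so typical ewes miss the 0.80 threshold. Depth has already cancelled and cannot rescue them. Rams lie a little above 0.4, making the twofold relationship approximate.

Since b depends on the pipeline, boundaries must follow the observed clusters. Plot Rx, establish that it is bimodal, apply k-means with k = 2 and set two boundaries in the gap. Here, try Rx − 1.96 × SE > 0.65 for ewes and Rx + 1.96 × SE < 0.50 for rams, withholding other calls. These empirical boundaries still need checking against known-sex sheep.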